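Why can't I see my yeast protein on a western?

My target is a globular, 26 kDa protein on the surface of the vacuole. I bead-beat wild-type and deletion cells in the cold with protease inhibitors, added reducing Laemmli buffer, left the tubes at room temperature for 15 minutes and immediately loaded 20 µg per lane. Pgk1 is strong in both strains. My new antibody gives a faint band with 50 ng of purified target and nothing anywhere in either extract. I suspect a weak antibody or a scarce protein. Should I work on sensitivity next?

Yes. When a membrane-associated protein is missing from boiled samples, it is worth comparing heated and unheated aliquots first, because boiling in SDS can remove the signal of even a small, globular protein. Your samples went straight from room temperature onto the gel, so heat loss cannot explain this blank. A faint band from 50 ng of standard already points to poor sensitivity, and ordinary troubleshooting is the right course.

1. Check the transfer with Ponceau S, particularly around 26 kDa. If small proteins are poorly retained, use a 0.2 µm membrane or shorten the transfer.
2. Optimize detection on the purified protein. Try several primary antibody dilutions with overnight incubation at 4 °C, confirm that the secondary antibody works, and use fresh, sensitive substrate.
3. Measure the detection limit. Spike a dilution series, such as 100, 30, 10, 3 and 1 ng of purified protein, into 20 µg portions of deletion extract. Prepare these exactly as you did before.
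4. Enrich the target. Remove unbroken cells with a gentle spin, then collect membranes at about 100,000 × g for an hour at 4 °C. Resuspend them in a small volume and blot the pellet and supernatant from both strains, using your existing sample preparation.
5. Check specificity. Accept a band only if it appears in the wild type and disappears in the deletion strain.

If even the larger spikes remain hard to see, get a better antibody. If small spikes are clear but the wild type stays blank, report the protein as not detected under these growth conditions and state the limit. For example, a limit of 2 ng in a 20 µg load would correspond to 0.01% of total protein. An overexpressed copy could provide a useful positive control, although it would not tell you the native level.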